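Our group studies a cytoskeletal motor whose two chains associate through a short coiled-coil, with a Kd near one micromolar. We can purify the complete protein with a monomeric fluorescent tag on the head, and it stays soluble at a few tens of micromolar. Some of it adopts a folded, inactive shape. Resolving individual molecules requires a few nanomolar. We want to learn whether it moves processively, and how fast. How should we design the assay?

Begin with the native motor, and make dilution the last thing you do before imaging.

An equilibrium calculation predicts almost no dimers at nanomolar concentration, but your sample starts with the composition of the stock. Its dimeric fraction follows f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t). Affinity alone does not supply k_off, and borrowing a generic on-rate is too uncertain to dismiss the experiment. The folded molecules need not prevent success if some others are active.

Store the protein concentrated, and set up the tracks, ATP buffer and microscope beforehand. Dilute to a few nanomolar and load without delay, returning to the stock for every chamber. Using unbleached fields, plot runs per track length per minute against time since dilution to find your working window. Fewer runs from a sample left diluted beforehand would support carryover of dimers.

This works for myosin X, although slow dissociation is unproven there, and your motor may separate too quickly. If you eventually need a forced dimer, preserve the native coiled-coil geometry and validate it against any native runs you obtain.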